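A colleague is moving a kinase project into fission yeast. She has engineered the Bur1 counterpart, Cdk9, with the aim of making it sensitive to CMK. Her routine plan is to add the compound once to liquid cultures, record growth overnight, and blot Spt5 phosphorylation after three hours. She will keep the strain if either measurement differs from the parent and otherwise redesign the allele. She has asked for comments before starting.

This plan could discard a working allele, because both measurements assume that one dose lasts for hours.

In budding yeast with sensitized Bur1, Ctk1 or Kin28, it does not. Phosphorylation falls within 15 minutes in liquid and returns at least partly by 60–90 minutes, even though CMK binds covalently. Yet drug in agar stops the Bur1 and Kin28 strains for days. That evidence comes from one strain background, and results differ between laboratories. It does not tell us what fission yeast will do, so she needs to find out directly.

First, she should spot threefold dilutions of the engineered strain and parent on her usual rich agar with CMK, alongside a DMSO plate. The budding yeast concentration of 10 µM is a starting point. She is looking for poor growth that requires both allele and drug.

Second, she should run her liquid growth comparison in parallel and adopt whichever format separates the strains. Continued growth in broth alone is no reason to redesign.

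Third, and most important for her blot, she should add 20 µM CMK at her working cell density and collect both strains at 0, 15, 60 and 90 minutes, keeping her three-hour sample too. The readout must be a phosphorylation that requires Cdk9. If a strain-specific drop reverses, she should harvest before it does. If it persists, one dose covers the period tested. If nothing drops, she should check the allele, the CMK stock and the readout. This series can expose fading but cannot say what drives it.

Fourth, if the effect fades and she needs hours of inhibition, she can try fresh drug every 20–30 minutes, treating the parent identically. In budding yeast practice this tightens growth arrest, but it has not been shown to hold phosphorylation down, so it needs its own immunoblot.

I recommend adding the plates and early samples, and keeping the allele if either gives a specific response.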